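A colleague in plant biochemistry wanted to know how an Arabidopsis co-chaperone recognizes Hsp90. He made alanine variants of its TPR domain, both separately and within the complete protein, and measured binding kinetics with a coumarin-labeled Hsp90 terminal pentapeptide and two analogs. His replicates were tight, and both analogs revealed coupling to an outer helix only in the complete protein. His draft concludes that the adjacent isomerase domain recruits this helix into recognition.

The measurements look careful, but the conclusion needs another ligand. Hsp90 continues well beyond those five residues, and both analogs share the same cut end and nearby coumarin. Their agreement therefore leaves open whether the helix would couple with a longer tail. Such couplings can be lost on extension while overall binding hardly changes.

Before submitting, he should repeat the outer-helix cycles and a few near-zero controls using about fifteen native residues, in both the separate domain and the complete protein. Each Kd should come from off- and on-rates assigned to the same conformation, since the phases observed may change with length.

For each cycle, he should multiply the two single-mutant Kd values, divide by the product of the wild-type and double-mutant values, and take RT times the natural logarithm. Negative numbers then indicate extra weakening. He should next subtract separate-domain from complete-protein coupling for each tail, carrying the errors through.

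A gap present with both tails would support a role for the surrounding domains. A gap that closes should be reported as particular to the labeled pentapeptide complex, without calling it an artifact. The basis for this concern is narrow and may not carry over to TPR domains, which his repeat would help establish.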